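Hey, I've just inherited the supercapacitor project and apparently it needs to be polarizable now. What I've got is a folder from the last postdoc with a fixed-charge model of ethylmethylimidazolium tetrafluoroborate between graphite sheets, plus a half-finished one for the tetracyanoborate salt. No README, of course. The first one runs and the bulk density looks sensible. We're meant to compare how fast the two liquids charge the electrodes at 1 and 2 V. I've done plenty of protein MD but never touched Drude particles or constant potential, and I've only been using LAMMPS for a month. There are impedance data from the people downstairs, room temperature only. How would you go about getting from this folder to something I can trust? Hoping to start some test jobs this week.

Add constant potential first, then Drudes. This week, run the fixed-charge tetrafluoroborate at 0 and 1 V with fix electrode/conp, adapting the LAMMPS ELECTRODE package's graph-il example. Use ±0.5 V for 1 V, with the slab correction.

Meanwhile, build both bulk liquids with the CL&Pol tools, treating the unfinished tetracyanoborate parameters as unverified. Before adding Drudes, give that anion atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn, since CHELPG electrostatic potential fits can make it cluster and diffuse too slowly once polarizable. Your cation may behave differently, so check for increased anion-anion contacts.

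Use 1 fs steps, Drudes at 1 K, Thole damping and scaled Lennard-Jones terms (cation-anion only for the tetracyanoborate, or diffusion can become far too fast). Aim for density within 2% and conductivity within about 30%, since transport governs charging.

Then add the electrodes, equilibrate at 0 V and average electrode charge over five independent steps to each voltage. If Drudes run away near the graphite, try 0.5 fs and check the damping.

Compare with the room-temperature impedance through conductivity and the ratio between liquids, because absolute charging times depend on cell size.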